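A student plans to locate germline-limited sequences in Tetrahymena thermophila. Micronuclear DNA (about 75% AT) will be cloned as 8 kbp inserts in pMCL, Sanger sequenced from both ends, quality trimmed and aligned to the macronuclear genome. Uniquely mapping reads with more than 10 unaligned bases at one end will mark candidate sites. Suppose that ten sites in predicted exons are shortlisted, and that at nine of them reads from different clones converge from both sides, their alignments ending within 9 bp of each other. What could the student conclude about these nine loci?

The obvious reading is that each of the nine loci contains an internal eliminated sequence. Reads from the left and right flanks follow the macronuclear genome to almost the same point and then continue into DNA that the macronucleus lacks. This is what excising a segment and joining its flanks would produce. Offsets of a few bases are expected, because short direct repeats at the boundaries can align to either side.

Cloning artefacts could undo this reading. Long, AT-rich inserts can rearrange in E. coli, and a deleted or chimeric clone can give a read that aligns only in part. That is a reasonable explanation for a site supported by one read. Here, however, separate clones would have to break within 9 bp of one another, from opposite directions, and do so at nine loci. Random breaks in 8 kbp inserts would very rarely coincide so closely. Even a recurrent deletion would usually join the flank to nearby sequence that also maps to the macronuclear genome, and low-copy vectors such as pMCL reduce instability in the first place.

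The straightforward interpretation therefore holds. PCR across the junctions would confirm the structures, and transcript data would establish whether the predicted exons are real, but the student can already conclude with good confidence that these nine loci carry germline-limited sequences that are removed from within predicted exons during macronuclear development.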